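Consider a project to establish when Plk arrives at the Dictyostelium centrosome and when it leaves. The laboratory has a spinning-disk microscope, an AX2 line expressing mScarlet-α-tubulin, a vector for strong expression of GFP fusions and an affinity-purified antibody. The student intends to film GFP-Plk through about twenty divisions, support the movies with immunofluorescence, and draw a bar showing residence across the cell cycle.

Tag the gene at its own locus, under its own promoter, and take the timing from movies of that line. In Dictyostelium, overexpressed Plk and Nek2 fusions occupy centrosomes throughout the cycle, whereas knock-ins are detectable there only around mitosis. Excess protein may be responsible, although the fusions also differ in tag and, for Plk, kinase activity. Matching immunofluorescence does not establish the timing, since one affinity-purified, single-band Nek2 antibody also gives permanent staining that the knock-in does not.

To build the construct, flank codon-optimized mNeonGreen and a blasticidin cassette with the last 500–700 coding bp of the gene, minus the stop codon, and 500–700 downstream bp. Add no promoter for the fusion. Linearize, transform the mScarlet-α-tubulin line, select with 4 µg/mL Blasticidin S and verify integration by genomic PCR. If the signal is dim, keep the endogenous promoter and use two differently encoded Neon copies joined by a GSSGSS linker. Expect normal growth and development, with slightly prolonged early mitosis in some lines.

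Let log-phase cells settle for at least 30 minutes. Keep them in LoFlo medium (pH 6.5, with PenStrep) in the dark at 21 °C for at least 17 hours, then refresh with LoFlo containing 2 mg/mL ascorbic acid. Start with stacks of about ten slices, 0.3 µm apart, every 15 seconds. Set microtubule breakdown as time zero in each cell.

An empty interphase centrosome in these movies could still represent a pool that is too faint to film or is displaced by the tag. A faint pool leaves the timing of mitotic enrichment valid, whereas displacement would mislead. Where the antibody disagrees and interphase absence matters, stain null or well-depleted cells beside the parent. Loss of interphase staining points to a real pool, and unchanged staining points to cross-reaction.

For this project, draw the bar from the first to the last frame with centrosomal knock-in signal, and label it as the period of detectable Plk.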